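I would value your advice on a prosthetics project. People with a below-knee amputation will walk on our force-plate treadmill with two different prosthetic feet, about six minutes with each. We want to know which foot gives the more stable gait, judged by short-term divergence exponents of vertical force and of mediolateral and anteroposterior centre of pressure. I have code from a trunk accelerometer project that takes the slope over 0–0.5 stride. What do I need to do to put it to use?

The natural move is to swap the input columns and keep the half-stride fit. However, a window chosen for trunk acceleration may cover quite another part of a force-plate curve. Even within one recording of a healthy adult, the rapid rise takes roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral centre of pressure and longer for anteroposterior. Half a stride captures most or all of the first rise and only the beginning of the others. I would not count on those durations in prosthesis users, so let your own curves decide.

First, fix your processing. One workable choice is 150 unfiltered strides, resampled to 200 points per stride, with five embedding dimensions and each signal's delay at its first mutual information minimum.

Second, process a few participants with each foot. Plot mean log divergence for all three signals, continuing until each has levelled off. This is the most useful check you will make.

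Third, mark the one-step and one-stride fits and see where they end relative to each bend. Refit with somewhat shorter and longer windows, because fluctuations in the curve can move the slope considerably.

Fourth, add a fit bounded by magnitude, from 10% to 90%. Switching from metres to millimetres shifts a log curve upward, so take care over what the percentages refer to. I would start with the following rule and see how it fares. With starting value a and maximum b, fit from the first crossing of a + 0.1(b − a) to the first crossing of a + 0.9(b − a). Write down the rule and the curve length. This accommodates rises of different durations, though it might prove just as noisy as a fixed window.

Finally, retain half a stride only if it stays within every rapid rise and the refitted slopes barely differ. If it fails, or you want each full rise, compare the feet with the 10–90% fit and report whether the half-stride fit gives the same conclusion.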